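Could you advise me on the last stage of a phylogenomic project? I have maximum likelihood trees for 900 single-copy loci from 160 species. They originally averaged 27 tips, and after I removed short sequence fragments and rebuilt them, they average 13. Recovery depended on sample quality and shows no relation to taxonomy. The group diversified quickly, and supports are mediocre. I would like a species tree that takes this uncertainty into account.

Your tip counts should drive the choice. Filtering took you from about 83% to 92% of species missing per locus. Hybrid weighted ASTRAL is the natural way to handle uncertainty with up to about 60% scattered absences, but from roughly 80% it can lose to unweighted ASTRAL-III, even with poor gene trees. I would proceed this way.

1. Run Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III. Asteroid is usually the most accurate of these.
2. Supply the trees as inferred. Weak branches can stay, and adding supports afterward can arbitrarily resolve polytomies among identical sequences.
3. Rerun ASTRAL-III with Asteroid's splits added to its search. Beyond 90% missing it can otherwise perform badly, even if it coped before filtering.
4. Report clades that differ between programs as uncertain.

Confirm the scatter by plotting locus presence against taxonomy, since loci limited to particular clades would point to support-weighted ASTRID. Evidence for the reversal is narrow, and its cause is unknown. You can check the ranking by simulating genes on a known tree with your absences imposed.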